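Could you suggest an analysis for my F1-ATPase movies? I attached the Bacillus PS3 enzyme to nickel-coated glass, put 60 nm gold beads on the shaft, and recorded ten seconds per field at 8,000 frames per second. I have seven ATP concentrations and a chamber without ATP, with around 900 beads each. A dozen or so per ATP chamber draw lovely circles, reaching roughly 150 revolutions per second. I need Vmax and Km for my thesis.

Go back to all 900 beads, and use their spectra both to find rotors and to measure them. Most real rotors may look like blobs, and the lovely circles can be disproportionately slow. Vmax could end up around a fifth too low while Km and the fit look normal. Adding blobs to angle tracking also reads low, since false center crossings lose turns.

1. Track everything, including the ATP-free chamber. Drop pairs, recognized by brightness or orbit radius, and tracks that hop between beads.

2. Calculate each two-sided power spectrum of z = x + iy. Label power in the motor's direction F and reverse power R. Nonrotational noise cancels on average in F − R.

3. Score each bead as sum(F − R)/sum(F + R). Sum up to 4,000 Hz, starting from the lower of 10 Hz or 5% of that concentration's typical speed. That means about 7.5 Hz at saturation.

4. For beads that pause, fit a robust piecewise trend to the angle and retain the longest stretch above one-third of maximum speed.

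5. Fit a Gaussian to that stretch's F − R. Its center is the speed in revolutions per second.

6. Initially accept scores of at least 0.15 overall and 0.2 while spinning, provided the Gaussian covers at least 80% of the difference spectrum's area. No ring is required.

7. Plot score against apparent angular speed. Expect a symmetric control and a one-sided tail with ATP. Tighten until almost no controls pass, and estimate false positives with mirrored thresholds.

8. Average accepted speeds per concentration and fit v = Vmax[ATP]/(Km + [ATP]).

The size of the bias is poorly established, so measure yours. Take clean beads, with at most 2% of points inside one-third of the fitted radius, and confirm that their angle and spectral speeds agree. Then compare their spectral speeds with those of the other rotors to test selection.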